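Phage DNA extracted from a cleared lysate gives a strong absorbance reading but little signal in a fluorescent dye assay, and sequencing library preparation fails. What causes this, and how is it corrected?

The likeliest cause is host RNA and free nucleotides carried over from the lysate. These absorb at 260 nm but barely register with a double-stranded DNA dye, so the library receives far less DNA than the absorbance suggests. Trust the fluorescence value. Residual phenol can also inflate the reading and inhibit library enzymes.

To distinguish them, check the spectrum and run a gel with and without RNase. A 260/280 ratio of 2.0 or above and a low smear that disappears indicate RNA. A peak near 270 nm suggests phenol, which an extra chloroform extraction and ethanol precipitation will remove.

To rescue the sample, treat with RNase A, clean up with magnetic beads and measure again. If little DNA remains, start over with at least 10 mL of filtered lysate at 10^9 PFU/mL or higher. Digest with DNase I and RNase A, about 10 µg/mL each, with magnesium and calcium for an hour at 37 °C. Precipitate overnight at 4 °C with 10% PEG 8000 and 1 M NaCl. Resuspend the pellet, add 20 mM EDTA to stop the DNase, then digest with proteinase K and 0.5% SDS for an hour at 56 °C and purify.

If a clean, high-titer preparation still reads low, consider a single-stranded DNA, RNA or heavily modified genome, which may need a different library method.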